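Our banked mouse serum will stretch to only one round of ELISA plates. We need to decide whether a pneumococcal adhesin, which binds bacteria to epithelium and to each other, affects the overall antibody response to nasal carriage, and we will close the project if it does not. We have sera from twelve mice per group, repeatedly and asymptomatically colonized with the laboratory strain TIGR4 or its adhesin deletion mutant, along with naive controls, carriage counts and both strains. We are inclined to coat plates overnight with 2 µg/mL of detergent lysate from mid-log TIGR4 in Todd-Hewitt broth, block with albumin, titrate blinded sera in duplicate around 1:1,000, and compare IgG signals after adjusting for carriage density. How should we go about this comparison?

A negative result will close this project, so I need the plates to display the antigens on which the groups might differ. The obvious mismatch is that TIGR4 lysate contains the adhesin, which mutant-colonized mice never met. That could favour the wild-type group, but it is one protein among hundreds competing for plastic, so I doubt it would dominate. Unequal carriage could also shift antibody levels, but the counts address that, bearing in mind that adjustment removes any effect operating through density.

I am less comfortable treating mid-log broth cells as equivalent to bacteria in the nose. Pneumococci in carriage live largely in attached aggregates and biofilms, with different protein abundances from free-swimming cells. If the lysate represented nine tenths of the relevant antigens, would the missing tenth matter? A random omission would cost both groups a little signal. But this adhesin binds bacteria together, so deleting it may reduce biofilm growth, concentrating the difference between groups in precisely the antigens that broth underrepresents. Repeated colonization would boost those antibodies, while the plate mostly reported shared responses. The groups could look identical, or the mutant could look more immunogenic because its growth better resembles the coating material. Neither blinding nor density adjustment would recover the missing signal.

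Would scarce serum prevent a broader comparison? A 100 µL well at 1:1,000 uses 0.1 µL, and a duplicate threefold series from 1:100 needs about 3 µL. A second coating should therefore fit within the same round.

I would change the plan by coating parallel wells with biofilm-grown and mid-log TIGR4 lysates at equal protein concentration, titrating every blinded serum, including naive controls, against both on the same plate. I am fairly confident that broth lysate alone carries a real risk of a misleading negative, though I cannot say whether the adhesin has an effect. Close the project only if the confidence intervals exclude a worthwhile difference on both coatings.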